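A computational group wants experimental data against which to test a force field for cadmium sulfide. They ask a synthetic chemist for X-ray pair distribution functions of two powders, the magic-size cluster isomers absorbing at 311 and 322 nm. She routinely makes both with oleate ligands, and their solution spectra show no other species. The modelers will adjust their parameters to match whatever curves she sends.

**1. Most chemists would first precipitate and dry the familiar oleate clusters. Why might that mislead the modelers?**

Some clusters can turn into ordinary quantum dots during purification, however clean the starting solution. The curves would then contain longer-range correlations, and the force field would be tuned to particles that seem too big and too ordered. She should use phenylacetate from the beginning, because clusters carrying it are more likely to survive isolation.

**2. How should she produce the two powders?**

She prepares the cadmium precursor with phenylacetic acid and halts heating ahead of dot nucleation. Her starting conditions, to be adjusted for the different ligand, come from oleate: a Cd:S ratio of 4:1, elemental sulfur at 30 mmol/kg in octadecene, and 20 minutes under nitrogen at 180 °C. She then incubates until absorbance is steady, guided by oleate's roughly 20 hours at 4 °C for the 311 nm isomer, or 60 °C for its partner.

Using an aliquot, she finds the minimum washing that removes free ligand. She tries both isopropanol, at three volumes per volume of toluene, and an aprotic antisolvent, since alcohols may promote the 311 nm form. Brief vacuum drying and prompt measurement follow.

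Temperature must stay controlled during drying, storage and scattering. Powders can shift to 311 nm at 15 °C and revert at 50 °C, so one refrigerator cannot preserve both. She measures the conversion rate to decide how long they can wait.

**3. What must she confirm before sending the curves?**

Support for phenylacetate is only qualitative, and outcomes are inconsistent across labs, so her own checks decide. She records absorption before washing, after each wash, after drying and after scattering. The band should hold its position and roughly 10 nm width, without fresh absorption at longer wavelengths. Sharp PDF features should fade by 10–20 Å, and only the 322 nm isomer should show splitting near 8 Å. She also tells the modelers that matching spectra do not prove both ligands give identical cores.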